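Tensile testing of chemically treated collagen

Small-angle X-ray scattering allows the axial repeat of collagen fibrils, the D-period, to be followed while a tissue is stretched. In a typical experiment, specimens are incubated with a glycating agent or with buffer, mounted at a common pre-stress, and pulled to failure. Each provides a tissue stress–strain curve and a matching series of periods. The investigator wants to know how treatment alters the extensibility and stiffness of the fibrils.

The analysis begins with a comparison of the starting periods, D₀. It is tempting to convert straight to strain, (D − D₀)/D₀, but treatment can move the reference itself. Heavy methylglyoxal treatment can shorten D₀ by 1–2 nm, while a native tendon fibril extends only about 2.4 nm before yield. A treated fibril may thus show nearly double the strain without reaching a longer period. Using D − D₀ retains this offset, and borrowing the control D₀ gives negative strains to treated fibrils already under tension.

If the shift is negligible beside the control extension to yield, ordinary strain is adequate. Otherwise, plot stress against absolute D for every specimen and base the comparison on those curves.

Choose a consistent endpoint, such as tissue yield by a 0.2% strain offset, and read D there. Examine the peak shapes, because peaks broaden beyond yield and treated specimens may develop separate loaded and relaxing populations. A split peak requires two Gaussians.

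Next, separate the two sources of extra extension, with Δ denoting treated minus control:

Δextension = ΔD_yield − ΔD₀.

Give all three terms with confidence intervals, and list percentage strain alongside. Only ΔD_yield can establish that treated fibrils reach a longer period.

Express stiffness in MPa/nm, as the maximum slope of smoothed fibril stress against D. Where the matrix bears negligible load, fibril stress equals tissue stress divided by fibril area fraction, about 0.74 in rat-tail tendon. Multiplying stiffness by D₀ gives the modulus, which carries a small baseline effect. Include batch as a factor in group comparisons, since stresses can differ by a third between batches.

Strain still validly describes extension from the mounted state, and equal periods do not prove equal molecular strain. The size of the shortening rests on limited evidence at concentrations far above physiological levels, so measure it in each new material.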